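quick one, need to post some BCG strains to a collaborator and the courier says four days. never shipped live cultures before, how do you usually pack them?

I'd send grown 7H10 or Lowenstein-Jensen slants in screw-cap plastic tubes at ambient temperature. BCG handles four days well.

- Tighten and seal the caps, cushion each tube, and put them in a leakproof secondary container with absorbent, inside a rigid box.
- BCG commonly travels as UN3373, Biological Substance, Category B, under packing instruction 650. Have your safety office confirm this, especially for modified strains, and arrange a trained shipper.
- Include a strain list with resistance markers, and check import permits and courier acceptance first.
- Ship on Monday and keep backup stocks.

If you only have glycerol stocks or expect extreme heat, use about 10 kg of dry ice outside the secondary container, in a vented insulated box labelled UN1845.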